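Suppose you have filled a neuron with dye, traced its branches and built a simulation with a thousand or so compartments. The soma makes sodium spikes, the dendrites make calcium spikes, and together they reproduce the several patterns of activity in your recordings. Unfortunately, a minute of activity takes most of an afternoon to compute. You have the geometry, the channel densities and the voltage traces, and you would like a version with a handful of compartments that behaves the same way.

Your instinct will be to merge branches and correct the membrane area. But merging shortens the tree, pulling the two spike generators together. A Purkinje model can then lose tonic firing, while a neocortical pyramidal model can lose bursting. Extra dendritic load is no substitute for distance.

So put the distance back. Keep the soma, merge the dendrites into three cylinders in series, and connect them to the soma through one long, thin cylinder carrying the dendritic channels. For a Purkinje cell, try 400 µm by 3 µm. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the ratio of original to reduced dendritic area.

Now comes the part that decides success. At your own axial resistivity, adjust that cylinder's length, updating the ratio, until every firing mode of the detailed model appears. If bursts are missing, search in both directions, because too much length can also abolish them. This recipe rests on one hand-tuned Purkinje model, so compare somatic and dendritic voltages yourself.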